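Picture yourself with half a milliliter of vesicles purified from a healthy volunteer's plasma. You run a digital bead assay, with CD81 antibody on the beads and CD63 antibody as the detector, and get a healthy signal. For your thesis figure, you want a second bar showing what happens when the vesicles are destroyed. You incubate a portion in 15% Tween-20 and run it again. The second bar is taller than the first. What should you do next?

Bars like these arise because the instrument registers anything with both proteins attached. Break a vesicle gently and you probably get several pieces that each qualify. So a reading two to three times higher is quite compatible with successful lysis. I say "probably" because the fragments are an inference, and the evidence is slim.

To lose the signal, you must keep breaking the membrane until CD81 and CD63 rarely travel together. Take fresh material, leave out the detergent, and sonicate it for about 20 minutes, keeping it cool throughout. That should give you a bar close to background.

Your sonicator differs from mine, so the first time, prepare matched tubes for 0, 5, 10, 20 and 30 minutes. Assay equal inputs and a blank. Now take average enzymes per bead, and divide treated minus blank by untreated minus blank. You want the shortest treatment where that ratio bottoms out near zero.

And if your examiner asks whether you merely cooked the proteins? Have single-protein assays ready to check that each survived.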